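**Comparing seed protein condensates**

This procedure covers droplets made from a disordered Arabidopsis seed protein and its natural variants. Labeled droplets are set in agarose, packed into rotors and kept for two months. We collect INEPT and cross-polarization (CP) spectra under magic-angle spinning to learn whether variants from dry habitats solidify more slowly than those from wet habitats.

INEPT signal comes from mobile protein whose magnetization survives the transfer delays. Its area scales roughly as N × exp(−tH/T2H − tC/T2C), where N is the mobile population, tH and tC are the total proton and carbon delays, and the T2 values are their transverse relaxation times. CP comes from rigid protein.

1. Rank variants by CP growth and model INEPT independently, without forcing a decay. Aging droplets can give larger, narrower INEPT peaks while holding more solid, probably because faster tumbling in the remaining liquid lengthens T2.
2. Start measuring at packing and repeat often for two days, since solid may take only hours to form.
3. Complete both months, since INEPT can go on rising after CP settles.
4. When gains exceed the roughly 10% session uncertainty, measure both T2 values and divide out the exponential. Otherwise, faster motion could pass for resistance to hardening.
5. Check supernatant gels and droplet persistence, because cleavage or dissolution also narrows peaks.
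6. Verify each variant's trend in a second preparation, because findings elsewhere are mixed and may not extend to seed proteins.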